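Heating a slurry of un-pretreated grass biomass at 95 °C for just 5 minutes substantially lowers the arabinogalactan and rhamnogalacturonan-I antibody signals in its liquid, measured by ELISA at equal sugar per well. This happens in corn stover and switchgrass incubated in buffer without enzyme. Watch for it whenever you heat-stop a biomass incubation and then profile the soluble glycans with antibodies. Boiling the no-enzyme controls to match the digests gives you an altered baseline, and if every tube is boiled, nothing reveals the loss.

A likely explanation is that these glycans are attached to proteins that precipitate on heating. Alternatively, heat may release other carbohydrate that dilutes them when wells are loaded by sugar content.

To read these epitopes in liquid from enzyme-free, un-pretreated biomass, leave out the heat step. A workable way to handle the unheated samples is to clarify them in the cold and freeze the liquid.

The same loss may occur in enzyme-containing digests of un-pretreated material, and with other plants or buffers, so check before heating those. Split duplicate incubations of your own material, heat half at 95 °C for 5 minutes and chill the rest. Clarify them, then compare the heated and unheated liquids with one arabinogalactan and one rhamnogalacturonan-I antibody.

If heat lowers the signal in your digests, the first thing to try is 5 minutes on ice, followed by cold clarification and freezing. This is not a proven replacement for heat-stopping, because cold leaves the enzyme intact and digestion could resume while plates dry. Confirm that adding your enzyme to a clarified control just before coating leaves these signals unchanged, and handle digests and their controls alike.

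The warning does not cover every sample. Liquid from the same grasses after ammonia fiber expansion (AFEX) pretreatment keeps most of its arabinogalactan signal even in boiled digests. The solids show no comparable loss either: heating barely changes the antibody profiles of un-pretreated solids and slightly increases epitope extractability from AFEX-treated ones.

Keep the heat stop for profiling those solids or detecting arabinogalactan in those AFEX digests. For soluble arabinogalactan and rhamnogalacturonan-I from un-pretreated biomass, leave enzyme-free samples unheated, and heat digests only if your heated and unheated samples agree.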